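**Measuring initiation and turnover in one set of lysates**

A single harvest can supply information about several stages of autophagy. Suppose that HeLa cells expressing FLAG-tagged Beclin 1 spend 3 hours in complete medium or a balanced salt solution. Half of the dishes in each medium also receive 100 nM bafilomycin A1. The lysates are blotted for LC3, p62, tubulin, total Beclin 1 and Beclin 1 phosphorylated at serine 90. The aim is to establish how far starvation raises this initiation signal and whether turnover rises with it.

Since bafilomycin acts at the lysosome, either fed sample might seem a suitable negative control for an upstream event. Yet this routine exposure induces S90 phosphorylation in well-nourished cells. **The starvation response must be read from cells that received no drug.** A treated reference starts high and can make a strong response look weak.

Begin by examining all four conditions. Untreated fed cells should have little phospho-S90, whereas the other three should have more. Those three bands need not match, and the effects of drug and starvation need not sum. LC3-II usually rises with either treatment and is greatest with both.

Next, express each phospho band relative to total Beclin 1, calling this value P, and form two ratios:

- The starvation effect is P(starved, no drug)/P(fed, no drug).
- The drug effect is P(fed, drug)/P(fed, no drug).

Evidence for the drug effect is qualitative and covers few cell types, so its magnitude must be determined locally.

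Then examine its cause. Inhibiting the vacuolar ATPase can produce reactive oxygen species, and the scavenger N-acetylcysteine can prevent the drug-induced band. Pretreat additional fed dishes with 5 mM N-acetylcysteine for 1 hour, and incubate them with or without bafilomycin. Suppression of the band supports this still tentative mechanism. These dishes serve only as controls, because antioxidants may themselves change autophagy.

To obtain flux, normalize LC3-II to tubulin and subtract the untreated value from the treated value in each medium. Mimicking S90 phosphorylation increases basal autophagy, so the inhibitor could exaggerate basal flux, although this has not been shown. Loss of p62 in untreated lanes provides a cross-check.

Finally, if the drug stimulates phosphorylation nearly as much as starvation does, reduce the exposure until LC3-II still builds up with little S90 signal. Authenticate any questionable band with the nonphosphorylatable S90A mutant, and test other inhibitors or sites before extending these conclusions to them.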